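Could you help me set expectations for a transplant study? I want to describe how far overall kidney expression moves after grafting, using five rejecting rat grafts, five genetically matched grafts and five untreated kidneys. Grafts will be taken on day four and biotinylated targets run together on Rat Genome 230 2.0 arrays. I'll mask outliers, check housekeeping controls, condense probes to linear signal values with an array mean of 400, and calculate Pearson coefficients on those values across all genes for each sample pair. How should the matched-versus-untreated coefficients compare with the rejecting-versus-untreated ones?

I first need to work out what moves a Pearson coefficient on linear signals. The array has about 31,000 probe sets, mostly dim, with a bright minority supplying most of the variance. Scaling to 400 has no effect on the coefficient. My main worry is that abundant, stable transcripts could hold every comparison near one, since a gene rising from 20 to 200 barely registers.

If I take a rough standard deviation of 1,200 across genes, then for arrays with similar spread, one minus the coefficient is about the mean squared difference divided by 2.9 million. Surgery that shifts 1,000 probe sets by 1,000 units would cost about 0.01. Rejection that shifts 3,000 by that much, and another 300 by 4,000, would cost about 0.09. Those counts are illustrative, but rejection does reach the bright end: MHC, invariant chain and interferon-inducible transcripts become abundant while major tubular transport and metabolic transcripts fall. Saturation could compress the very brightest probes, but too few to erase that gap.

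Then I consider timing. Could day four be too early for rejection to outweigh surgical injury? With ordinary ischemia times, reperfusion injury peaks in the first day or two and is subsiding by then, while infiltration in an unsuppressed mismatched graft is well established. A matched graft would probably need substantial infarction or obstruction to move as far.

I expect the matched-versus-untreated coefficients to be clearly higher, roughly 0.95 to 0.98, against roughly 0.80 to 0.92 for rejecting-versus-untreated pairs. Untreated kidneys should correlate with each other at around 0.98 to 0.99, which is the benchmark to report alongside them. I trust the ordering more than the exact values, and on this scale a coefficient of 0.9 can represent extensive change.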